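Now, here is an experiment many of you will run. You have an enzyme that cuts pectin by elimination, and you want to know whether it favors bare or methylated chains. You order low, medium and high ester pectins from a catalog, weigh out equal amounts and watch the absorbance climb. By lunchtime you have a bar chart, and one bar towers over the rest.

What made that bar tall? Perhaps methylation did. But manufacturing also breaks chains, and for some lyases, length tells you more about rate than the esters do. Others don't care, so you have to find out about yours.

Put every pectin down a size-exclusion column. Work out its number-average molecular weight, and look for fragments. Check the label too, by measuring methanol released per galacturonic acid. If you have just a few bottles, compare only those with similar size profiles. If you can collect around fifteen, fit rate against methylation, its square and size together, allowing for galacturonic acid content and acetylation. Make sure size and methylation don't track each other closely, and that no single bottle carries your answer.

Then ask what happens if you weigh out more. Methyl groups often change Km a great deal and Vmax only modestly. A low Km wins when substrate is scarce, but buys you almost nothing at saturation. Your bars may level out or trade places. So take three equally long pectins, roughly 0, 55 and 80 percent methylated, run them from 0.01 to 2 milligrams per milliliter, and compare Km and Vmax over Km. Believe the preference when those curves support your size-controlled comparison.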